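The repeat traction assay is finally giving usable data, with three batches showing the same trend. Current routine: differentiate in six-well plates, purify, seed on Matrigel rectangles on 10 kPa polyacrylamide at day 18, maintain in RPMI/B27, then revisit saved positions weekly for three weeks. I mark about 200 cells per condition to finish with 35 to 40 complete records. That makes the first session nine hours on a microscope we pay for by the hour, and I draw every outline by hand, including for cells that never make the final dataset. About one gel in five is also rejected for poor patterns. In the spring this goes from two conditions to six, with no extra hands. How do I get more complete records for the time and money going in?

Your biggest gain is probably keeping more cells, since about 80% of those you mark drop out. First, use your existing images to tally when and why they were lost.

If they weaken and die, try keeping them in lactate medium from purification onwards (glucose-free RPMI, B27 with insulin, 4 mM sodium DL-lactate), feeding every two days. Single cells returned to glucose can start stronger but die sooner. Results vary between labs, so split one batch between the two media and compare retention and force over all three weeks before switching.

If they mostly detach, anchor the Matrigel covalently, for example with NHS-acrylate or oxidised hydroxyethyl acrylamide in the gel. Pilot that before spring and recheck stiffness. If they gain neighbours, seed more sparsely or tighten purification. If you can't find them again, add reference marks to the dishes.

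If losses cluster in the first week, start a few days later, accepting a later baseline. Select only single, beating cells that fill their rectangles, ideally offline from a quick low-magnification tile scan. Then record about five beats per position automatically and drop lost cells at each visit.

Stop outlining as you go. Wait until the last session and outline complete records, using Cellpose with manual correction. Also analyse a small sample of dropouts at baseline to check whether survivors are biased towards weaker or stronger cells.

Check patterns before seeding with a little fluorescent protein in the coating, and make 25% extra gels.

For six conditions, stagger batches with a control in each. If retention stays poor, image about 40 fresh cells per condition weekly and track individuals only for the key comparison. You lose individual trajectories, but nearly every recording counts.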